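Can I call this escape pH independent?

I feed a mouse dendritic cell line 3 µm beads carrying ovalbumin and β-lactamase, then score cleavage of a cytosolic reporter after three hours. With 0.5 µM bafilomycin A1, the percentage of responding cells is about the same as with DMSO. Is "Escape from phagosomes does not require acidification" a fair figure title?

Best answer: At most, you can say that strong acidification is not required. Even that dose can leave enough acidity to trigger escape. Labs report mixed results, so check your line.

Follow matching pHrodo beads through the chase, comparing treated cells with their own starting signal as well as with DMSO. Then repeat the escape assay with an ammonium chloride arm, continuously using the lowest concentration that flattens the signal, and confirm that the reporter still works. Escape surviving both drugs with verified neutralisation supports your title, within assay sensitivity. If only the base blocks it, mild acidity may matter, although altered trafficking could also be responsible.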